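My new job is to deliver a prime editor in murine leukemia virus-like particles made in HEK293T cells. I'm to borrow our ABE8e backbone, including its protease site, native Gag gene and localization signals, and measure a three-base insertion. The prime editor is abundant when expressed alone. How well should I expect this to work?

Abundance alone tells me little once the protein is welded to a partner. Either stretch of coding sequence could throttle the combined product, and a quick enzyme like ABE8e might never reveal it. If Gag does so here, I'll see few insertions and be tempted to fault the reverse transcriptase or mismatch repair.

Native Gag codons do limit packaging of the base editor AncBE4max, probably through weak expression, and humanizing them gives about twofold more cargo. For a prime editor this is only a suspicion, so I can't forecast a gain.

I'll settle it by humanizing just the fusion's Gag, with the same amino acids and helper. Parallel preparations will get Cas9 and p30 capsid ELISAs, dose curves and matched-dose tests at several sites. If native Gag is limiting, the editor-to-p30 ratio and insertion frequency should rise together.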